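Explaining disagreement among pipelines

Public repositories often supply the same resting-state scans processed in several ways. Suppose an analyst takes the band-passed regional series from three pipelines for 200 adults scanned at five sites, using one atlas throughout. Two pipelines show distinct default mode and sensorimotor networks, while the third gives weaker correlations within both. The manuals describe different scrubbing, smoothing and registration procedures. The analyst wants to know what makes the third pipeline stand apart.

Begin by establishing which steps actually ran, since comparing manuals cannot reveal a mislabelled file. In ABIDE, three pipelines supply truly band-passed series, but NIAK's "filtered" series match its unfiltered ones exactly. This does not mean the software always skips filtering, and every release needs its own check.

First, obtain both variants from each pipeline and take their largest absolute difference for every subject. A zero shows that the option had no effect. To learn whether duplicates are both filtered or both unfiltered, compute spectra with the correct repetition time for each site. Look for strong attenuation beyond the upper cutoff, usually 0.1 Hz, because detrending alone can remove low frequencies.

Next, put all pipelines on equal terms by using verified unfiltered series. Express correlations as z = arctanh(r), and compare within-subject gaps for each network before and after this substitution.

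Limited evidence suggests that omitting the filter blurs networks slightly, moving z by a few hundredths, so expect most of a large deficit to persist. Report any confirmed mismatch and its measured share first. Scrubbing, smoothing and registration remain hypotheses until each is varied separately.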